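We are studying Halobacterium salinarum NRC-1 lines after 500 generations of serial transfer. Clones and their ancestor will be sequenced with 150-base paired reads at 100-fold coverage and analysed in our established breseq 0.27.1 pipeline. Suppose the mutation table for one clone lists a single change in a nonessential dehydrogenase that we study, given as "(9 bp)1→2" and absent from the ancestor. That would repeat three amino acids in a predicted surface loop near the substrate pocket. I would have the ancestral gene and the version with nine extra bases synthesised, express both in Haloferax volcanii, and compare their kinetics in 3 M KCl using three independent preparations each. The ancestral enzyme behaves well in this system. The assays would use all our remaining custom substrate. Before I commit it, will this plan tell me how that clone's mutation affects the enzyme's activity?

The biochemistry is well suited to comparing these two proteins. Haloferax and 3 M KCl suit a haloarchaeal enzyme, the ancestral version behaves well, and independent preparations will show how much activity varies between batches. At 100-fold coverage, with the call absent from the ancestor, random sequencing error is also unlikely. But because you are synthesising the gene, nothing downstream checks that it matches what the clone carries.

What else could leave nine bases duplicated? NRC-1 has many active insertion sequences, which are a major source of its mutations, and many copy a target of about this length when they insert. The result is two short repeats with an entire element between them. A 150-base read cannot span that element, and reads from within it map to copies elsewhere in the genome. To report the insertion properly, breseq must pair the two junctions and relies on suitable repeat annotation. Otherwise, the evidence can sit among the unassigned junctions, outside the mutation table.

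Taken literally, your notation does mean a tandem duplication, and it may be correct. If so, many individual reads will run from one flank through both copies into the other. The table entry alone does not show you those reads, though, and in this organism the repeat length is suspicious enough that I would want direct evidence.

If an element is present, the clone probably has a disrupted gene and no functional enzyme, which is quite possible for a nonessential dehydrogenase. You would spend your last substrate on a protein that never existed in the clone, and might report a mild kinetic change for what is really a knockout.

I cannot tell from here which allele you have, so hold the synthesis and the substrate. Amplify across the site from clone and ancestor, allowing enough extension time for a few extra kilobases, and sequence the products. If the clone has just nine extra bases, your plan will answer the question.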